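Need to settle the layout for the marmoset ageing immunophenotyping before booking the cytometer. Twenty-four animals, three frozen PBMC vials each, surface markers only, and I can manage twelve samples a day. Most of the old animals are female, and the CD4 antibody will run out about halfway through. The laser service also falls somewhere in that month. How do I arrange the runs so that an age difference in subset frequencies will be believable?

Run one vial per animal on two consecutive days, both on the same side of the service. Balance age and sex across days, randomise thawing and acquisition order, and keep the other vials for repeats.

Buy and titrate enough of one CD4 lot beforehand, or pool both lots. Each day, run calibration beads and an aliquot of one reference PBMC batch. If that exceeds your twelve slots, use three days of eight animals. Should the service intervene, balanced days and that reference will bridge it.

No layout removes the sex imbalance, so fit age, sex and day together, and check that the effect holds in females alone, adding young females if you have few. Gate blind to age, record post-thaw viability, and count each animal once.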